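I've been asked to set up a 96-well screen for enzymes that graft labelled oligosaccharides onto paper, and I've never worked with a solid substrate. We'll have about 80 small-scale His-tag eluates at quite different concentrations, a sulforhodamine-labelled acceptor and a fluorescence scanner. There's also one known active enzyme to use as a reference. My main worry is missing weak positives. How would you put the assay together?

I'd run a dot blot on one sheet of Whatman No. 1 in 96-well spacing, then wash away unreacted acceptor and scan what stays. Use uncoated paper if cellulose is the intended donor, ideally including sheets soaked in 6 M NaOH, washed to neutrality and dried, which makes the cellulose more accessible. For xyloglucan transfer, dip plain paper in about 0.5% xyloglucan and dry it first.

Start with 5 µl spots containing 5 µM acceptor, 50 mM succinate at pH 5.5 (or your reference's preferred buffer) and 3% (30 mg/ml) BSA. A routine 0.1% can leave weak activity on cellulose undetected, probably because enzyme sticks to the fibres and reaches few chains. Check with dye that neighbouring spots stay separate. If they merge, use punched discs in a sealed plate with 10 to 20 µl each. Desalt the eluates if you can, since imidazole buffer can override the assay pH.

Don't dilute everything to match the weakest eluate. Run each at half the reaction volume and at a tenfold dilution, on duplicate sheets with different layouts, and record protein concentrations for ranking later. Use the remaining 16 positions for a threefold reference dilution series, empty-vector eluates, buffer blanks and boiled reference.

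Sandwich each sheet between acetate films under a weight in a humid box, because drying stops the reaction. Incubate in the dark at about 25 °C, one set for 2 hours and another overnight. Wash in ethanol, formic acid and water (1:1:1) for 1 to 2 hours, rinse thoroughly in water, dry, and scan with green excitation and roughly 580 to 610 nm emission. Scan at two gains, and avoid ink labels, which can fluoresce or run.

Pilot this with just the controls, extending the wash until blanks approach untreated paper and aiming to see the reference at a hundredfold dilution. The BSA requirement may differ between enzymes, so try 0.1, 1, 3 and 5% with matching blanks, and take the lowest giving near-maximal signal over background. Background will then probably limit sensitivity more than signal does.

Retest anything over three standard deviations above the empty-vector mean, even on only one sheet, alongside its own boiled control. Real hits should grow with time and dose. Treat negatives with little protein on a gel as untested, and concentrate those before trying again.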